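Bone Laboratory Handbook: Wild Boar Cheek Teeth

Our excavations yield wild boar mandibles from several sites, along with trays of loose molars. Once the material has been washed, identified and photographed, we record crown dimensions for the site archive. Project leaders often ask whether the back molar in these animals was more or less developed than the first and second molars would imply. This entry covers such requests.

1. Commit to analyzing both crown length and crown area on identical specimens. A third molar can exceed the inhibitory cascade prediction, M3 = 2M2 − M1, in one and fall below it in the other, because area also carries changes in width. Neither has proved the better measure.

2. Record maximum mesiodistal length and buccolingual width, repeating readings to estimate error, and multiply for area. Add outline area for irregular crowns, but retain length, since outlines have not been shown to resolve disagreement.

3. Compare sites and sexes before pooling, because mixtures can distort proportions. A ratio's coefficient of variation above about 15% is a rough warning, except where third molars sometimes never form.

4. Compute D = (M3 − 2M2 + M1)/M1 per animal and per measure. Bootstrap 95% intervals for both means to show their uncertainty. Positive values mean larger than predicted.

5. For each measure, fit M3/M1 against M2/M1 by reduced major axis, as both ratios contain error. Expect slope 2 and intercept −1.

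6. With at least 40–50 complete rows, test these predictions for both measures, allowing for measurement error. Jaws can cluster near the line without varying along it.
   - Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
   - Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
   - Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

7. Use loose teeth only for mean ratios, with about four or five per position. Composite rows usually inflate variance.

8. Report the direction for each measure. Write simply "larger" or "smaller" only when both intervals lie on the same side of zero. Otherwise, inspect width ratios before offering a developmental explanation, since shape may account for the difference.

Both the reversal and the loose-tooth threshold rest on a single rodent species. In boar, check whether the measures agree and whether composite means match those of intact jaws.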